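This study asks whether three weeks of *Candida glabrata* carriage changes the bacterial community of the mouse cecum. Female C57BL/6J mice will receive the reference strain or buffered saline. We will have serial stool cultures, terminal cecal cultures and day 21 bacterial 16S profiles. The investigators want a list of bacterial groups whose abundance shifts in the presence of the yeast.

Sequencing will wait until an untreated pilot demonstrates carriage here. Securing colonization with antibiotics would reshape the community we intend to describe.

Several cages on chow and plain water will receive one gavage of 10⁸ cells, with saline controls housed apart. This can sustain approximately 10³ CFU/g of cecum through day 21, although the evidence is confined to one facility. For unknown reasons, mice elsewhere can eliminate similar doses within a week, or most of a twentyfold lower dose within two.

We will culture weighed stool about twice weekly and cecum on day 21, including undiluted homogenates on chromogenic Candida agar. CFU/g equals colonies × dilution factor × homogenate volume ÷ (plated volume × grams sampled). One colony must correspond to 200 CFU/g or less.

The main study requires most pilot mice to plateau and finish positive, with controls negative. Failure will prompt viability and sensitivity checks. If clearance is genuine, bacterial shifts can be interpreted only as following transient exposure. All community comparisons will account for cage and report the fraction positive and log CFU/g.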